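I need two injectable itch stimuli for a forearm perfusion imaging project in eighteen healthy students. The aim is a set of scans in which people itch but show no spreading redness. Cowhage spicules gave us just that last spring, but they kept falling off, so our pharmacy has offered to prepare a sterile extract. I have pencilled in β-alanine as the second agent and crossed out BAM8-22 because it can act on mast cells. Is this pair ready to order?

The usual approach is to pick agents by their non-histaminergic reputation, but flare also depends on the route. Cowhage spicules dilate about 1 cm² of skin, whereas injected extract dilates around ten times that, apparently because it reaches deeper mechano-insensitive C-fibres. Cancel the extract and reinstate BAM8-22. At a low dose, its mast-cell action may cause a small red spot, but widespread flare is not expected. Inject 50 µL of BAM8-22 at 0.04 mg/mL and, separately, β-alanine at 8.9 mg/mL. Supporting data are sparse, so pilot both beside vehicle and histamine.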